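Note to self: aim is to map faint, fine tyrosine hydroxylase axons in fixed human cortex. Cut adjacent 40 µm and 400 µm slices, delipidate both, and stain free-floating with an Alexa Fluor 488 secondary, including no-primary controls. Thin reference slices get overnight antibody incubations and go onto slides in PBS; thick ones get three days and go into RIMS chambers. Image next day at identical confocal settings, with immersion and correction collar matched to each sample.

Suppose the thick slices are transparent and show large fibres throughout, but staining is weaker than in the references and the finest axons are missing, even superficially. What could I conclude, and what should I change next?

Tenfold greater thickness means roughly a hundredfold longer diffusion time, while three days is only four or five times an overnight incubation. That makes poor penetration tempting. But would it remove superficial axons? The outer 20 µm had longer antibody exposure than the reference did. Slow penetration should leave a bright surface and a dim centre, and scattering or aberration should likewise worsen with depth.

Could antibody be limiting? Ten times more tissue could deplete a similar bath and weaken even surface staining. That remains possible, although tyrosine hydroxylase fibres are sparse in cortex and labelling reaches the centre. Both slices were delipidated, making that treatment a weaker explanation, and the no-primary controls will show whether autofluorescence is hiding faint fibres.

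What else differs at the surface? One sample sits in PBS and the other in RIMS. Standard RIMS contains around 1 M iohexol, overwhelmingly in excess of the dye, placing a heavily iodinated molecule within about a nanometre of every fluorophore. That environment could reduce Alexa Fluor 488 brightness or disturb antibody binding overnight. Identical confocal settings would correct neither effect.

Would uniform dimming selectively erase fine axons? Suppose a large fibre gives signal fifty times the background noise and a fine axon gives three times. A threefold loss leaves the first obvious and the second undetectable. Transparency says nothing about that loss.

The result would therefore establish neither absent axons nor inadequate penetration. The mountant is the leading suspect, but it is confounded with thickness, and an already stained thin slice can separate them.

Image fine axons in one reference in PBS, leave it overnight in RIMS, and reimage the same field with matched optics, alongside a reference kept in PBS to account for bleaching and storage. If only the RIMS slice loses its fine axons, switch the thick slices to a chemically different mountant that preserves them in this comparison. If the axons survive, keep RIMS and scale up the antibody solution volume with tissue volume. Make this swap before changing the staining.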